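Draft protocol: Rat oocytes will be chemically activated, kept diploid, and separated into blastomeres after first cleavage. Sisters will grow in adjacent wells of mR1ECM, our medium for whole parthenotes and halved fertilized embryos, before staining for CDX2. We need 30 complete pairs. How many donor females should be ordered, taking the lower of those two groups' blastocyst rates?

Comments: Both reference groups lack one of your two interventions. Even the lower rate is no floor, because a medium can support each intervention alone and fail with the combination. If activation and separation behave that way here, you will order too few females.

In mice, split parthenotes can largely fail in KSOM(aa) that supports both reference groups, whereas commercial single-step human IVF media give usable pairs. The cause is unknown, so for rats both the problem and the remedy need testing.

1. Divide shared activation batches between mR1ECM and SAGE 1-Step, with about 25 split parthenotes each.
2. Culture both reference groups alongside.
3. Choose the medium by the fraction of split parthenotes giving two blastocysts.
4. Divide 30 by that fraction's lower confidence bound, allow for activation, splitting and staining losses, and only then order donors.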